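Dear colleague,

A receptor biologist naturally assumes that if mutating a membrane-spanning helix stops an enzyme from clearing the receptor off the cell surface, the enzyme needs that sequence. Yet replacing the whole helix with a featureless one can leave clearance intact. The small changes interfere, by an unknown mechanism.

Similarly, someone trimming an RNA may find that a medium-length fragment misfolds while a shorter one folds properly, probably because leftover strands pair with the wrong partners. In both cases, the smaller intervention does more damage.

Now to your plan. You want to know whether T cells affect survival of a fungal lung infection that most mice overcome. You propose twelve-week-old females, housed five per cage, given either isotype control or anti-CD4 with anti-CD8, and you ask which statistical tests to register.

You too would be judging small interventions by a sweeping one, though remnants can cause trouble of their own. Double depletion resembles the replaced helix, so your missing cases are the partial ones, and any test could wrongly suggest that neither subset matters.

Mice lacking both subsets can survive a viral infection better than mice lacking one. Models disagree, so check this for your fungus by registering anti-CD4 and anti-CD8 groups alongside your two. Use log-rank tests against control at 0.05/3, plus corrected comparisons of combined with single depletions. Register daily weights and late fungal burden as outcomes too, and examine both before dismissing T cells.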